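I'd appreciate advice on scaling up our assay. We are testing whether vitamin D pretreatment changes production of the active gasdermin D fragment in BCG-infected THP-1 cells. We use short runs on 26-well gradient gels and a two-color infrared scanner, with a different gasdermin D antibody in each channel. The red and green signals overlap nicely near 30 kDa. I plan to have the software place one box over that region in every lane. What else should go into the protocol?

Add a reference lane to every gel, using differentiated THP-1 cells given 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Your box could contain two fragments, only one matching the pore-forming product, and both can appear in both colors. A change in the other fragment would then look like an effect of vitamin D on activation.

Switch to 12% gels and run them until bands 1–2 kDa apart separate. Box only the band level with the reference, normalize it to actin, and record any neighbor separately as unassigned.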